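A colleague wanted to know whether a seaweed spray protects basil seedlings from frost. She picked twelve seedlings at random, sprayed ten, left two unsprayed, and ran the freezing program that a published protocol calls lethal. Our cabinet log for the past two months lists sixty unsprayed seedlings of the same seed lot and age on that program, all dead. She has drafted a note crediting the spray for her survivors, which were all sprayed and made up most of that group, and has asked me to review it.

Her reading is sound. Survivors mislead when a condition's lethal reputation rests on very few untreated plants or on someone else's equipment, because many might then have lived anyway. Here, sixty matching seedlings recently died in the same cabinet. The one-sided 95% upper limit on untreated survival is 1 − 0.05^(1/60), or about 5%, which is far too low to explain most of a sprayed group living. Two concurrent controls were a reasonable check on the run. She should report her counts alongside the log and keep her conclusion.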